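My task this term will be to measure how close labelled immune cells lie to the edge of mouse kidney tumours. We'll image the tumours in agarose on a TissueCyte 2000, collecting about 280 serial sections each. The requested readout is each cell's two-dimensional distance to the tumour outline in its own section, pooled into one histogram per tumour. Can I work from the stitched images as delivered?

I know that TissueCyte 2000 stacks of agarose-embedded tumours slide laterally by up to a few hundred microns over their depth. That would matter if I were following a path or an angle through the sections.

Here, though, both ends of every distance lie in one plane. Shifting that plane, for whatever reason, carries cell and outline together and leaves their separation unchanged. Pooling the distances uses no positions across planes either. I'll segment the delivered images, take each cell's shortest distance to the outline and build the histograms.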